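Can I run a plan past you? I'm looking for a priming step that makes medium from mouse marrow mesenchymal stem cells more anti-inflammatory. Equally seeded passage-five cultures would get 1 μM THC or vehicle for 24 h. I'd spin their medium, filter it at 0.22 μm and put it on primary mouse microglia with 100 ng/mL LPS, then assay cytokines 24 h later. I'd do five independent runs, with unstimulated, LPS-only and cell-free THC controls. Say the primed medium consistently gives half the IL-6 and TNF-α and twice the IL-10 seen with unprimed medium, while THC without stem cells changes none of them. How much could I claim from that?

The cytokine assays measure everything in the final well, including mouse cytokines brought in with the stem cell medium. Marrow stromal cells can secrete appreciable IL-6, so part of that difference could be present before the microglia respond, and any transferred IL-10 would count too. However, these cells normally release very little TNF-α, whereas LPS-stimulated microglia release a great deal. If the microglial response were unchanged, TNF-α should stay about level. Its halving is therefore hard to explain by transferred cytokine, and assaying the starting media would settle the source of the other two.

Residual THC also travels with the medium and could act on microglia directly. The cell-free control addresses this, provided it is incubated, spun and filtered alike, since it should retain at least as much THC as medium exposed to cells. Its lack of effect makes simple carryover unconvincing. Cooperation between residual THC and stem cell factors remains possible, but would require an otherwise inactive dose to produce twofold changes in all three cytokines.

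THC might instead kill the stem cells or alter their number. At 1 μM for 24 hours, substantial toxicity is unlikely, and equally seeded cultures have little time to diverge. Fewer cells would also tend to weaken an anti-inflammatory medium. Dying cells can release suppressive material, but that would need considerable death, which a count and viability stain at collection would reveal.

The result would support the claim that THC priming makes this stem cell medium more anti-inflammatory than unprimed medium on LPS-stimulated mouse microglia in vitro, with the LPS-only control showing the absolute suppression. The plan is sound for that purpose. The cytokine changes should be reported as culture concentrations until the starting media are assayed, and the result would not identify the active factor, the receptor involved or any benefit in vivo.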